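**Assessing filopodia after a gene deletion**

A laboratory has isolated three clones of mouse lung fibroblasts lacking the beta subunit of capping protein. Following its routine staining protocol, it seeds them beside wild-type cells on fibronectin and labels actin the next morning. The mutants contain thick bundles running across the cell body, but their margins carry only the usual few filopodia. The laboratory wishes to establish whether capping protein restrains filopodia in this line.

Answering this requires surfaces of differing adhesiveness. Fibronectin alone can give a false negative, because mutant fibroblasts that make numerous filopodia when loosely attached may instead develop heavy stress fibers and roughly double the normal number of focal adhesions.

Make bare glass and poly-L-lysine the principal conditions, and retain fibronectin (20 µg/mL, one hour) for comparison. Seed every clone and the wild type at low density on all three. Hold serum constant, since adsorbed matrix makes glass stickier. Use a pilot to find the earliest time at which all lines are attached and wild-type spreading is steady.

Fix gently in prewarmed 4% paraformaldehyde for 20 minutes, label with phalloidin and a vinculin antibody, and score filopodia number and length in unsaturated confocal projections. Compute mutant minus wild type separately for each substrate.

Masking is indicated when this difference is positive under weak adhesion but disappears on fibronectin, where adhesions are enlarged. Verify outward growth by time-lapse, as retraction fibers look similar. Evidence for the increase is so far qualitative, so measure it directly and attach the substrate to every conclusion.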